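Neural tracing is meant to reveal which cells feed into a chosen neuron. The tracer's entry receptor should be absent elsewhere, but apparently leaks into expression in nearby cells, which become labelled and inflate the count of connections.

Inducible genes are meant to provide an untreated baseline. In plant cells, however, an uninduced auxin-making gene can already stimulate growth, concealing its benefit. Both methods go wrong when "very little" is entered in the analysis as "none".

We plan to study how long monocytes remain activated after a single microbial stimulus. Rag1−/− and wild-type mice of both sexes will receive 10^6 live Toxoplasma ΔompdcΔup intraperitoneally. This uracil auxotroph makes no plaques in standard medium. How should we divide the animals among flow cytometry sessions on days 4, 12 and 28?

The schedule assumes that something disabled contributes nothing further, although a responsive system can magnify a faint residue.

| Case | Assumed absent | Magnified by |
|---|---|---|
| Tracing | Receptor | Sensitive tracer entry |
| Plants | Extra auxin | Tissue growth |
| Mice | Parasite division | Weeks without adaptive immunity |

By day 12, burden rises about tenfold in Rag1−/− mice while falling in wild type, so continuing stimulation could pass for lasting activation. Deaths on days 14–21 would then empty the final Rag1−/− group, whatever its size.

Auxotrophs can replicate in mice without reverting, here probably on tissue uracil. Before allocating animals, compare rescue thresholds with cps1-1, a strain that this host reportedly withstands. Count parasites per vacuole after 32 hours in zero or 0.25–512 µM uracil. ΔompdcΔup begins at roughly 1 µM, and cps1-1 at 32 µM. Either stop by day 12, measuring burden at each session, or keep day 28 by using cps1-1 after a four-week pilot.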